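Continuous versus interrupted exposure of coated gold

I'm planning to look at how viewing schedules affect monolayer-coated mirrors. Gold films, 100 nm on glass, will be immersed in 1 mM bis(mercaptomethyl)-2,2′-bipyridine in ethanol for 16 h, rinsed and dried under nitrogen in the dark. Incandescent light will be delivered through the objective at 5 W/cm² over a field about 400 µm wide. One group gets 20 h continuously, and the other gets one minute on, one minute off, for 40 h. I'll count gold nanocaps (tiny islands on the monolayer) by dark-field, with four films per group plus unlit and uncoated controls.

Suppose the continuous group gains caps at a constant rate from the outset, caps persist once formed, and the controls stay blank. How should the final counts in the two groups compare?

Both groups receive 20 hours of light, or 360 kJ/cm². The rule that equal doses give equal effects comes from simple photochemistry and photographic materials, and it assumes that nothing important decays or recovers between exposures. Silver halide emulsions break it when tiny silver clusters disperse before reaching a stable size.

Gold clusters could likewise disperse during your dark minutes. However, slow accumulation of unstable precursors should produce an initial lag, and you specify a constant rate from the outset. Precursors that turn over within seconds would cost little of each lit minute. A substantial loss would need a build-up time of tens of seconds to minutes, hidden by your counting interval, and nothing here points to that. Finished caps persist, and the blank unlit controls argue against the extra 20 hours adding any.

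Continuous light could also keep the film warmer. But the field receives only about 6 mW, most of which gold reflects, so I estimate roughly a few degrees of warming at most. The spot heats and cools within about a second, leaving both groups at practically the same temperature while lit.

I would expect about equal final counts, with the interrupted group gaining caps at half the rate per elapsed hour for twice as long.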